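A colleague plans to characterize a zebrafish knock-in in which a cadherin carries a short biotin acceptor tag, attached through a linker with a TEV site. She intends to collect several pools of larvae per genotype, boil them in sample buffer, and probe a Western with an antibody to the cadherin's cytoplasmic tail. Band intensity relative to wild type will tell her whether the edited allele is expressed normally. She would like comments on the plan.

I would add a protease step, because a weak band alone cannot distinguish less protein from poorer detection. In knock-in mouse brain, GluA2 with a small N-terminal tag looks depleted and smeared, yet returns to a single band of wild-type strength once the tag is removed. That isn't established for a fish cadherin, so she should check.

She should lyse without SDS, heat or iodoacetamide, incubate halves of each lysate from both genotypes with TEV or vehicle, and only then boil and blot them together. After verifying that the tag is gone, one band of about normal size remains and wild type is unchanged, she should take abundance from the cleaved knock-in/wild-type ratio.

Why would a tag cost signal? For GluA2 the loss depends on the tag being attached, but the mechanism is unsettled. It might be the peptide, or a modification it carries. Cleavage removes both, so the answer wouldn't alter her protocol.

If cleavage shifts the ratio beyond replicate scatter, she should keep the step. If the cleaved ratio is low, she should measure abundance independently before calling the allele weak.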